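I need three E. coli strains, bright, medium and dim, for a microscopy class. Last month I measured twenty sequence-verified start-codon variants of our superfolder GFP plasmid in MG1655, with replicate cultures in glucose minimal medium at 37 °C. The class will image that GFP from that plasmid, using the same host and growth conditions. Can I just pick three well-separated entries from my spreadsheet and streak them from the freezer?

Yes, choose them from your spreadsheet. Start-codon values become unreliable when they are carried from one coding sequence to another, where different mRNA folding or nearby starts can change both their size and their order. That situation calls for randomizing the new gene's start and screening it. Your measurements were made on the very gene and construct the students will use, under the same conditions, so they already answer the question.

Take a bright variant that grows normally, a dim one comfortably above cellular autofluorescence, and one near the geometric mean of those two. Favor entries whose replicates agree and whose ranges do not overlap.

Streak the stocks on selective plates and grow single colonies to the density you used last month. Before the class, view all three beside cells lacking GFP. Set the exposure so that the brightest strain does not saturate the camera, keep that setting for the others, and make sure the dim cells are visible. You do not need a new library or any further cloning.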